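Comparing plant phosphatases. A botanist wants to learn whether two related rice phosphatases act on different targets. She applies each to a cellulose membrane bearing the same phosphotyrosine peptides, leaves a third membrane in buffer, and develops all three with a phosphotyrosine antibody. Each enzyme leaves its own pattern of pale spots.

Such patterns cannot establish substrate preference, because a protein clinging to a peptide can exclude the antibody while the phosphate remains. Each enzyme needs three checks. First, test dependence on catalysis with an equal concentration of inactive mutant. Shared pale spots require investigation, as mutants can trap true substrates. Second, look for bound protein with an antibody against the enzyme. Third, incubate soluble hit peptides with enzyme and follow product formation by HPLC, alongside a non-hit and a known substrate. Until then, the pale spots identify only candidates.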